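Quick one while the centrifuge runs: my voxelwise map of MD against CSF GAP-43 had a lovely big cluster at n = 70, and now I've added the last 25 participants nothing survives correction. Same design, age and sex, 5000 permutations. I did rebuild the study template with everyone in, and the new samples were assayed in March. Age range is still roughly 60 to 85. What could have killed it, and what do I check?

My first suspect is a batch shift in the March assays, followed by the new template, then an originally fragile result, since clusters near threshold vanish easily.

Rerun the original 70 on the new template. If the cluster disappears, inspect registrations and masks, especially near the ventricles, and try all 95 on the old template.

If it survives, plot GAP-43 by batch and compare shared controls and kit lots. Add batch as a covariate, ideally reassaying 10 to 15 old samples alongside new ones. Also check that design rows match image order, and look for motion or scanner changes in the newcomers.

Finally, plot mean MD from the original cluster against GAP-43 by batch. Parallel, offset slopes suggest a batch effect. If the slope is negative, see whether it shrinks with head-size-adjusted ventricular volume as a covariate, since large ventricles may both dilute CSF proteins and raise MD through partial volume. If everything checks out, the first estimate was probably inflated, so report all 95.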